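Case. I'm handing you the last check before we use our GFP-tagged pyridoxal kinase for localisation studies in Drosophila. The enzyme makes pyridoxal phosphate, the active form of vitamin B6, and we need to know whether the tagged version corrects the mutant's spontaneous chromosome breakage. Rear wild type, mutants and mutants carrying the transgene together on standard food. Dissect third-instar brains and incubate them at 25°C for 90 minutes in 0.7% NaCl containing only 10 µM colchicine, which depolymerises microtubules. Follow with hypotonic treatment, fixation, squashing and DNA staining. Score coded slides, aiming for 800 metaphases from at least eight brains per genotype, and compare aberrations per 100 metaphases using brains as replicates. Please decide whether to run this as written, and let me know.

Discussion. The first thing I wondered was whether 90 minutes in plain saline could change the phenotype, since the brains get neither sugar nor vitamin B6. Starvation might add damage, or removing sugar might relieve a metabolic source of it. However, the cells you score are already in mitosis or reach it during that short incubation. Most will have done all or most of their replication in the larva, so their breaks should largely reflect conditions there. Much of the pyridoxal phosphate is also bound to enzymes and is unlikely to wash out that fast. Wild-type brains in the same saline will reveal any damage from handling.

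Next I considered whether the food could rescue the mutant and leave nothing to correct. Dietary B6 generally needs this kinase to become usable inside cells, and you describe the breakage as spontaneous. The mutants reared alongside will show its size on this very food, so masking could not pass for rescue.

Colchicine could matter if the arrest lasted long enough for chromosomes to overcondense or cells to slip into another cycle. From general knowledge of fly cytology, this dose and duration are ordinary for neuroblast spreads and give well-separated chromatids. Differences in mitotic rate would mainly alter how many brains you need, because your denominator is metaphases.

The counts also look adequate. If, for illustration, mutants have five aberrations per 100 metaphases and wild type has 0.5, you would see about 40 against four. That gap should survive reasonable variation between brains, and coded scoring with brains as replicates handles the analysis properly. A small residual defect could escape detection, but substantial rescue should be obvious.

Finally, an abundant but partly impaired fusion might supply enough enzyme to rescue. That means a positive result shows functional complementation without proving that every GFP signal marks the native location. Complementation is exactly what you are asking this experiment to establish.

I am confident the design can answer that question, so please run it as written.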